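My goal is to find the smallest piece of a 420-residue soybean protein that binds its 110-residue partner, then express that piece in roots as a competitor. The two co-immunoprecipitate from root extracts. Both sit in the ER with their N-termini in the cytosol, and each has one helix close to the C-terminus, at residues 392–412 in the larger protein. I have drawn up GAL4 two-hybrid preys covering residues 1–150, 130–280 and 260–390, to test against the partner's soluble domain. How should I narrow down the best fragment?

Start from the complete proteins and shorten the larger one from its N-terminus, keeping the anchor. All three proposed preys, and your bait, omit a region that may form the interface or position the partners. They could all fail, leaving you with no basis for a competitor. Tail anchors need not be removed for GAL4 two-hybrid to report selective binding.

1. Recheck the topologies, then clone both genes through their natural stop codons. Make each as bait and prey, with GAL4 at the N-terminal end. These four fusions are your reference.
2. In parallel, make four versions terminating immediately before the helices.
3. Cross the two intact proteins, each deletion with its intact partner, and the two deletions, in both directions. Read histidine selection and the more demanding adenine selection, and verify expression by blotting.
4. Include empty vectors, an unrelated tail-anchored ER protein and preferably a relative of the partner. Growth with the unrelated protein points to sticky helices, which soluble controls would miss.
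5. If the two deletions interact, the cytosolic domains suffice and your tiles are usable. If only anchored pairs work, test residues 130–420, 260–420 and 360–420 against the intact partner, then refine the boundary. If nothing works, move the mapping to split-ubiquitin or plant cells.
6. Repeat all controls for each fragment. A shortened anchored piece can acquire partners that the whole protein lacks, which would make it a misleading competitor.
7. Confirm the shortest selective piece by co-localization and reciprocal co-immunoprecipitation in plants. Use N-terminal tags, compare it with an anchorless copy, and then test whether it displaces the whole protein.

Do not infer that the helix itself is the contact site, since removing it also changes where the protein goes. Anchor dependence is documented for only a limited set of proteins, so let step 3 decide your design.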